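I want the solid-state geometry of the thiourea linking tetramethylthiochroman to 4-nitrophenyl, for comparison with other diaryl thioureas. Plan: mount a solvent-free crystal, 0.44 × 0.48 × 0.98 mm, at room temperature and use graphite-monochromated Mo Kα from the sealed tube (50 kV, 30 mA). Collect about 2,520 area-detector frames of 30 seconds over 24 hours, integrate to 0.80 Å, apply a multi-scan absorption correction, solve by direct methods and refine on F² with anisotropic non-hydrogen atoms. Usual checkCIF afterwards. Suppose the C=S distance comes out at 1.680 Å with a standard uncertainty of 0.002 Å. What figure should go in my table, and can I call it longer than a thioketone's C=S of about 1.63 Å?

The crystal spends 24 hours in the beam at room temperature, which raises the question of decay. A sealed Mo tube delivers a low dose rate, however, and a light-atom crystal absorbs little of that radiation. There is also no solvent to lose. Day-long collections are routine for such compounds, and multi-scan scaling corrects modest, smooth intensity drift. Any remainder would mainly affect displacement parameters, and could not plausibly move a bond length by 0.05 Å.

The table entry should be **C=S 1.680(2) Å**, with the collection temperature stated.

This exceeds 1.63 Å by 0.05 Å, or 25 times the standard uncertainty. Even doubling that uncertainty and allowing roughly 0.01 Å in the thioketone reference leaves a clear difference, so yes, you can call it longer. The value is typical of diaryl thioureas, in which donation from the nitrogen lone pairs gives the C–N bonds partial double-bond character and lowers the C=S bond order.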